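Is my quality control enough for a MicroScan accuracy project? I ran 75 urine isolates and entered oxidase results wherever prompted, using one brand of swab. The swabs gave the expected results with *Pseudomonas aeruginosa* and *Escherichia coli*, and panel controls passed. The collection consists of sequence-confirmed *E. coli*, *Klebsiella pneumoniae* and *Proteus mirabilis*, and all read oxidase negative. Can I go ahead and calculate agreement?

MicroScan produces a name by turning well reactions, together with an oxidase entry where required, into a biotype and looking it up. A different entry can therefore change the name even when the wells are right.

That becomes a concern when a collection may contain *Stenotrophomonas maltophilia*. Its oxidase result can depend on the product, and a positive can send the software to another non-fermenter. In that setting, you would check the swabs on several confirmed isolates of the species and confirm suspect positives with a different product.

Your isolates belong to three confirmed species of Enterobacterales, and all gave the negative reaction expected of them. Your standard controls are enough, so go ahead with the one brand.

Divide the number of correct species calls meeting your preset probability threshold, usually 85%, by 75. Give a binomial confidence interval and a breakdown by species, listing wrong names separately from low-probability results. For any discrepancy, check labelling, purity and inoculum, then repeat the panel as usual, keeping the first result in your primary figure.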